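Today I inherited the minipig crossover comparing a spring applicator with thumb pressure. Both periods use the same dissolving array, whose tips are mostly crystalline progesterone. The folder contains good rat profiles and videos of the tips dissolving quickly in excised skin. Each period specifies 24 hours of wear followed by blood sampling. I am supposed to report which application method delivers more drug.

These plasma curves arise when tips enter skin, hydrate and stay behind. The applicator helps with entry, but poorly soluble, drug-heavy tips may need days to come free in a live minipig. At 24 hours I could be peeling off both doses and calling the methods equally poor. The rats and videos cannot rule that out, since those skins probably wet the tips more readily.

I need a live pilot with both application methods at one, two and three days. Two days is only a guess from sparse evidence. I will image insertion to distinguish shallow entry from slow dissolution, look for surviving tips, and assay arrays, dressings and wipes. I will sample plasma around removal, daily for a week and weekly afterward, which also sets my washout.

The crossover gets the shortest tolerated wear with tips gone, residue steady and exposure continuing. I will compare baseline-corrected plasma curve areas per loaded dose against an intravenous reference, and check the sites for retained drug. Load minus residue could flatter either method.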